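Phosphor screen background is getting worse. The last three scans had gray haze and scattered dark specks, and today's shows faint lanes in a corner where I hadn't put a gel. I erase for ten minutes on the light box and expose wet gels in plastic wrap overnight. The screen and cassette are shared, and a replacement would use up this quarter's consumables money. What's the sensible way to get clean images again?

You probably don't need a new screen. The ghost lanes suggest incomplete erasure of someone's strong exposure, while the specks suggest contamination or dirt.

Survey the screen and cassette with a Geiger counter. Clean both, using screen cleaner and a lint-free wipe on the screen, and dry fully. Erase for 30 to 60 minutes, checking that the lamps work, and scan immediately. Remaining lanes need more erasing. Then leave it overnight in the empty cassette and rescan. Returning spots suggest contamination, so clean again and replace the cassette liner. If marks never change, clean the scanner glass and try a borrowed screen to check for permanent damage.

From now on, erase just before exposing, and dry gels or seal them in a bag, because moisture ruins screens.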